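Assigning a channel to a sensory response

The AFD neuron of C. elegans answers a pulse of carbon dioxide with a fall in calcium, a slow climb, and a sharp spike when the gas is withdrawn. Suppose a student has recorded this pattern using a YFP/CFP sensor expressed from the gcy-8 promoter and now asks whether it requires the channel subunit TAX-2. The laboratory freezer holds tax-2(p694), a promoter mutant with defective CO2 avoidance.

Requirement should be tested with a null, since a promoter mutation can disrupt behavior without eliminating a gene's function in the recorded cell. Here, p694 enlarges the slow climb, whereas the null tax-2(ot25) removes it, for reasons still unknown. Both appear to lose the initial fall, and neither silences AFD entirely. Shared defects deserve the most confidence.

The student should therefore put one sensor into both mutants and verify them by sequencing. Because the null weakens gcy-8 expression, selecting bright worms may discard the desired homozygotes. Nulls need longer exposures, wild-type controls imaged identically, and noise low enough to reveal a normal response. The promoter mutant supplies a comparison at normal brightness.

Apply 3% CO2 in 21% O2 for three minutes, include mock switches, and compute (Rf − R0)/R0 for each phase, where R0 is the earlier ratio. For the fall, compare 10–30 s after onset with 30–10 s before. For the climb, compare the pulse's last 30 s with the 30 s preceding onset. For the spike, compare 8–16 s after withdrawal with 16–8 s before. An overall peak would report only the spike.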